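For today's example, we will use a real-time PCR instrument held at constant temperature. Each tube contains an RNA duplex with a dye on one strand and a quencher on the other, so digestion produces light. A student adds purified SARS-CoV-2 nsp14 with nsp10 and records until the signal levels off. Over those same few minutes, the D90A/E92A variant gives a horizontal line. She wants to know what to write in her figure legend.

She can write that activity was not detected, provided she gives her conditions and detection limit. Calling the protein dead would claim more than she has measured.

You see, labs disagree about this mutant. It can stay flat in FRET assays like hers, and on gels, even with plenty of enzyme. With penultimate 2-aminopurine, however, it may show an nsp10-dependent lag and slow climb. That evidence is limited, although a related coronavirus mutant can also retain activity. Nobody has established why the results differ, so she should check for herself.

Have her record far beyond the wild-type plateau, against substrate without enzyme, and then try the same preparation with 2-aminopurine. Above all, have her test separately purified nsp10 alone, each nsp14 alone, and the mixtures, keeping concentrations matched.

Why so many tubes? If a rise appears, she will be tempted to blame stray RNase. A comparable signal from one protein alone would support that suspicion. A signal requiring both favors catalysis by the complex, though it cannot rule out wild-type carryover. Her traces may also stay flat, which is a legitimate result.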